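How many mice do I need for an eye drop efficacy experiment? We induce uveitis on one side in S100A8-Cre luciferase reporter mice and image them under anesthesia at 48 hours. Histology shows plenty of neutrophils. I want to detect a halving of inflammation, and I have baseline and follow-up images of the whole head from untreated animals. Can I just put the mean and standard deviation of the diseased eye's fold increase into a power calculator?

First check that your endpoint detects uveitis. Compare the two eyes in your existing images. With S100A8-Cre they may be indistinguishable despite that histology, and your fold increase could mostly reflect the entire head being brighter that day. You would be powering the experiment on background.

I would switch to LysM-Cre, which gives better ocular contrast in live mice, although you will need cytometry to attribute changes specifically to neutrophils. The evidence is sparse and the mechanism unsettled. You can investigate your current line by imaging globes stripped of surrounding tissue, where newly visible asymmetry would point to masking.

Run a LysM pilot and compute, within each session, D = (diseased eye flux − other eye flux) / top-of-head fur flux, averaging three or four exposures. Make sure D beats baseline and sham injection and agrees with cytometry over time.

Then set Δ to half the gap between untreated and sham mean D. For 80% power at two-sided 5% significance, you need roughly 16 × (SD of D / Δ)² mice per group. Halving this signal does not necessarily mean halving cell numbers.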